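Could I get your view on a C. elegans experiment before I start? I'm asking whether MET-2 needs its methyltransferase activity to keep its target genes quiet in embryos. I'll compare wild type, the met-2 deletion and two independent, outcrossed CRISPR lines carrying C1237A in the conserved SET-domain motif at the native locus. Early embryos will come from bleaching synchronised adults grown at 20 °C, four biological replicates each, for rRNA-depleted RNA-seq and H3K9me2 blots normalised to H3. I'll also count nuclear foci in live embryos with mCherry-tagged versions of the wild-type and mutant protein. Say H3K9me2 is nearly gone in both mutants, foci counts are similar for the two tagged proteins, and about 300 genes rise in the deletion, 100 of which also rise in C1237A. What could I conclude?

The mutant protein must fold, reach the nucleus and join its partners before catalysis matters. C1237A could disturb those steps, but similar foci counts argue against gross instability or failed assembly. Impaired binding of the methyl donor would simply be another way of losing catalysis. A modest structural defect could inflate the 100 shared genes, but would not explain why the mutant silences better than the deletion.

The methyl mark then passes into a bulk blot, which could miss residual methylation at a few loci. Explaining 200 genes that way would require substantial, selective retention despite near-total loss in both strains, which is possible but less likely.

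Finally, transcripts pass through extraction and rRNA depletion, which treat genotypes alike and retain non-polyadenylated RNA, and then through a significance cutoff. Genes just missing that cutoff could masquerade as silent, so the 200 should be compared directly between C1237A and the deletion.

Provided they are clearly lower in C1237A, the results support both catalytic and non-catalytic repression. Roughly a third of the responsive genes need activity for full silencing, while the rest remain wholly or partly repressed by MET-2 despite losing most bulk H3K9me2. Foci persist without normal activity, although their causal role and which genes are direct targets remain untested.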